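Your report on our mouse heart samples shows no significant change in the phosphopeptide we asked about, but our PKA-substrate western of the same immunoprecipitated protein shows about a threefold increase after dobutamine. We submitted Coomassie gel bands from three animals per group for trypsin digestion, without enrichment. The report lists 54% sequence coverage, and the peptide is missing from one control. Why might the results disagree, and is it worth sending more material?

Most likely the two assays are measuring different sites. The antibody can detect several sites on one protein, including partial PKA motifs, and the responsive ones could lie in the 46% we didn't cover, especially as trypsin cuts these basic motifs into short fragments.

Your site could also be changing unnoticed. The missing control value suggests it is near our detection limit, so three animals per group is inconclusive. Less likely, the western is detecting a comigrating partner.

I wouldn't send more of the same yet. First ask us to check motif coverage, missed cleavages and other proteins in the existing data, counting any serine or threonine with basic residues just upstream as a candidate. Also confirm your threefold increase is normalised to immunoprecipitated protein.

Then send one pooled, scaled-up dobutamine IP, prepared with phosphatase inhibitors, for phosphopeptide enrichment and a second protease. We can quantify the candidates by targeted MS, ideally in five or six animals per group.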